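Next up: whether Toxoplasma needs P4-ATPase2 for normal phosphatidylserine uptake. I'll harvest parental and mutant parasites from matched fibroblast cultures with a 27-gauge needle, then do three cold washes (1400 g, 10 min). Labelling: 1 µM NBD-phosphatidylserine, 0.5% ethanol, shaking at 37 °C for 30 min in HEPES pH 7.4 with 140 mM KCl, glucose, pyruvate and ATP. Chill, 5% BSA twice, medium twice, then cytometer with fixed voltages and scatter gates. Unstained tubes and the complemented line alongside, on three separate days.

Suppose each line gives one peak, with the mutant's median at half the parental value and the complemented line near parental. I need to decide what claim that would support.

Your probe leaves the ethanol stock, inserts into the outer leaflet and either moves inward or stays exposed until BSA removes it. Some will stick to tubes and host debris, so a dirtier mutant preparation could leave less for each parasite. It would have to roughly halve the available probe on all three days, though, and disappear with complementation. With matched cultures and similar parasite numbers, that is unlikely.

The probe can also flood the internal membranes of damaged parasites, which scatter gates won't reliably exclude. However, damage from needle passage would normally give a bright tail or a second population, and a minority of such cells barely moves a median. You have a whole single peak shifting twofold, after brief labelling in a potassium-rich buffer with energy substrates. A viability dye would be a cheap confirmation, but differential damage is a poor explanation for that pattern.

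Finally, the cytometer counts whatever NBD remains after back-extraction. Over 30 minutes at 37 °C, some probe may enter by endocytosis, and some may be converted to other lipids or cleaved to a fluorescent fatty acid that washes out. Those routes could contribute appreciably, so the signal measures net accumulation and cannot be converted directly to a flipping rate. To overturn an uptake defect, however, the mutant would have to import normally and then lose half its label relative to the parent. Reduced inward transport is much the likelier result of disrupting a P4-ATPase.

You could claim that P4-ATPase2 is required for normal uptake of NBD-phosphatidylserine by extracellular parasites. The mutant accumulates about half as much BSA-resistant fluorescence, with the exact figure taken after subtracting unstained background, and complementation ties the defect to the gene. That is consistent with phosphatidylserine flippase activity, although it does not by itself show that the protein transports the lipid directly.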